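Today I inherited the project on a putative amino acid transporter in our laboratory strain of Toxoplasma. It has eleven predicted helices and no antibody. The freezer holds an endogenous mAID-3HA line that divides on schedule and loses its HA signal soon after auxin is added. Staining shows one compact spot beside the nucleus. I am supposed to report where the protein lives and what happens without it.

Most people would start by matching that spot to a marker. That would only tell me where the fusion collects. A degron cassette can hold most of a multipass protein early in the secretory pathway, while a trickle presumably gets through and sustains division. More clones would repeat the error.

I therefore need a sister knock-in bearing 3HA alone, made with the same parent, guide, arms, linker and untranslated region. My organelle call will come from co-staining that line throughout division, since residence could be brief.

Beside it I will image untreated degron parasites, measuring the share of background-subtracted signal inside Golgi, endoplasmic reticulum and candidate organelle masks. If the lines differ more than their clones do, I will lean toward the small tag and test its location with another tag position. Evidence for this artifact rests on one protein, so mine may well agree.

Even a misplaced fusion can serve for depletion, provided untreated parasites behave normally, degradation is efficient, a degron-free copy rescues, and an independent knockdown gives the same phenotype.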